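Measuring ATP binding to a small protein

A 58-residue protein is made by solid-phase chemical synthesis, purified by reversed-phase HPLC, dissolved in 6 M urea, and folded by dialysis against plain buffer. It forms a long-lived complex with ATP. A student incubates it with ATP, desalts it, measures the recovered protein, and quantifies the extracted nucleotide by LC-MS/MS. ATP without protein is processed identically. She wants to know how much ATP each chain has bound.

Subtract the moles of ATP in the protein-free blank from those in the protein sample, then divide by the moles of recovered chains. Report this as a lower bound, since some ATP may dissociate during desalting.

That blank falls short when protein comes from cells, because host ATP and ADP can survive urea and dialysis. Protein that never received ATP must then be extracted separately and its content accounted for. This chain was synthesized chemically and had no host to supply nucleotide, so the ordinary subtraction is sufficient.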